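Put a dye on just one building block in twenty, and you may still change how two peptides appear to mix in a fibre. Swap which peptide wears which colour, and the answer can shift, probably because the dyes alter the attractions between neighbours. Even a modest marker can influence its bearer, and moving it is a way to find out.

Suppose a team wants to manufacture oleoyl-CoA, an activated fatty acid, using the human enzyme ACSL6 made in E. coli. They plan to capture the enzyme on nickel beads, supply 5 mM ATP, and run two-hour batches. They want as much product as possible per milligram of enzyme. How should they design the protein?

Nickel capture calls for a histidine tag, which, like the dye, has to sit somewhere. The protein's tail, or C-terminus, looks inviting because the other end anchors it in membranes. But ACSL6 with a short tag on its tail can work about ten times more slowly than with one at the front, probably because a domain there must close for catalysis. Product would still appear, so the team might never notice the wasted capacity.

With the fibres, neither dye arrangement can be presumed better. Here there is a preferred end. Put six histidines and a short linker before the full-length protein, and add nothing after its last residue. Because experience differs among laboratories, compare both placements with untagged enzyme in membranes before scaling up, measuring rate per enzyme with a single antibody against ACSL6.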